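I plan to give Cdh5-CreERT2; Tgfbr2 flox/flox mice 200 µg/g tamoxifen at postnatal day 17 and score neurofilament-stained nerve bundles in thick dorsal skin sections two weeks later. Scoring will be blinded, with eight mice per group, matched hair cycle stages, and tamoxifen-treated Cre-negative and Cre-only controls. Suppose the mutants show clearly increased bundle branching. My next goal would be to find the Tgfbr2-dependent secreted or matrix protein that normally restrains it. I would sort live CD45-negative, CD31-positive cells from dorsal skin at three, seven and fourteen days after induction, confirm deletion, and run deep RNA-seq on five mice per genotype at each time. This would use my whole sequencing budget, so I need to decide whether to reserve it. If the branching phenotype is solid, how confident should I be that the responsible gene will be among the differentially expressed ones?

The sort assumes that the cells causing the phenotype are CD31-positive, but the cross would only show that they lie somewhere among the cells this driver recombines. My controls cover tamoxifen and Cre toxicity, and matching hair cycle stages removes a major source of variation in skin innervation. None of that identifies the responsible cell.

Depth and timing worry me less. Five mice per genotype at three times should catch a substantial, sustained transcript change. I could still miss a protein regulated by cleavage, or a change confined to the few vessels beside nerves, but at least I would be sampling the right lineage. Recombination in blood cells is mainly a concern with embryonic induction and should be limited at day 17.

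The nerve sheath is harder to dismiss. VE-cadherin is not exclusive to endothelium, and the fibroblast-like barrier cells of the leptomeninges also express it. Perineurial cells are their peripheral counterpart, so there is a real risk that this generous tamoxifen dose deletes Tgfbr2 there too. They wrap each bundle in cell layers and basement membrane, and TGF-beta commonly drives matrix production. A weakened sheath would be a very direct way to make bundles split or branch.

If that is the mechanism, my CD31 gate would discard the cells I need. Nothing in the data would warn me, because the endothelium would still show good deletion and probably a persuasive list of altered matrix genes. I could spend the whole budget on true changes that have nothing to do with branching.

An endothelial signal remains plausible, since vessels and nerves run together. Still, even with a solid phenotype, I would put the chance of the responsible gene being on this list at somewhat less than even, and that is a rough judgment.

I will hold the money but not commit it to the CD31 sort yet. First I will give the same dose at day 17 to mice carrying this driver and a Cre reporter, then stain dorsal skin for neurofilament, CD31 and the perineurial marker claudin-1. If labelling is confined to vessels, I will proceed as planned. If the sheath is labelled, I will drop one or two time points to pay for sequencing the reporter-positive, CD31-negative cells alongside the endothelium.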